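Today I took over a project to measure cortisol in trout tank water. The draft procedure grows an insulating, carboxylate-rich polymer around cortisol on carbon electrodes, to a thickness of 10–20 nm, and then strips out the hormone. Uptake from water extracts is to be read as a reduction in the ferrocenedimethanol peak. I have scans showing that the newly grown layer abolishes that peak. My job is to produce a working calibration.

Those scans tell me only that the layer starts out intact. Stripping the cortisol will open it up and could remove half its thickness. If ferrocenedimethanol then reacts about as easily as on bare carbon, refilling the cavities will hardly register. I need a probe that still struggles after stripping.

Ferricyanide is my first candidate, even though its baseline will be smaller. I will use 10 mM in pH 7.4 phosphate. The preference rests on one polymer and another template, so I should test it against ferrocenedimethanol here.

For each probe, I will record peaks on bare carbon, after growth, after stripping (I₀) and after cortisol uptake (I), with identical rinses. If I₀ returns to the bare level, either the probe is unsuitable or I have damaged the layer. I will keep the conditions that give a large S = (I₀ − I)/I₀ with a clear margin over films grown without cortisol.

After that, I will plot S against log concentration for both film types, using fresh electrodes, and check blanks, spiked extracts and cortisone interference.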